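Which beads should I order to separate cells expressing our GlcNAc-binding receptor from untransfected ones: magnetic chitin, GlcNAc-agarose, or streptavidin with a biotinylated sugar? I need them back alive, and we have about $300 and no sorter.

Order streptavidin magnetic beads and a multivalent biotinylated sugar, such as GlcNAc-polyacrylamide-biotin. Multivalency compensates for weak lectin binding, and magnetic washing is gentle. Get quotes first, since small packs of both could use your whole budget. A neodymium magnet will do as a rack.

For ten million cells, start with 50 µL of beads coated with about 5 µg of polymer, and wash away the excess. Harvest without trypsin, then rotate cells and beads for 30 minutes at 4 °C in 1 mL of HEPES-buffered saline with 0.5% BSA, plus 2 mM calcium for a C-type lectin. Wash gently three times.

Release with 100 mM GlcNAc, reducing the salt to keep it isotonic, or 5 mM EDTA if binding needs calcium. Return the cells promptly to medium. Those that keep their beads can usually be cultured anyway. Run untransfected cells alongside to measure background.

Magnetic chitin is the fallback if the quotes are too high, but it suits receptors that bind chitin chains, and one that needs terminal GlcNAc may find too few accessible ends to hold a cell. Partial chitinase digestion may help, but would need testing against untreated beads. For such a receptor, GlcNAc-agarose is the better cheap option, although you'll wash by settling and carry over more negative cells.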